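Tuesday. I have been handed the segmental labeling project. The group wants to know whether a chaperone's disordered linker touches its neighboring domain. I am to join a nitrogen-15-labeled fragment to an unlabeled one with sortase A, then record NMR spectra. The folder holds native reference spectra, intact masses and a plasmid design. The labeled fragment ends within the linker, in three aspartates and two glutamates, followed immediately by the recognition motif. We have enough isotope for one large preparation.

Everything depends on getting enough joined protein, so I should look at that junction first. My instinct says a floppy linker is accessible, but five acidic residues against the motif can make sortase sluggish anyway. I could leave much of my isotope in unreacted fragment.

I'll put a single glycine between the acidic run and the motif, and keep the usual one behind it. Ten residues of glycine and serine could shorten hours to tens of minutes, but would lengthen the very linker we are studying. That is my fallback if the fragment degrades.

Those times assume a huge excess of small peptide and rest on narrow evidence. My partner is a protein, so I'll rehearse with isotope-free material at the real concentrations, at room temperature, taking half-hourly samples for four hours. For each deconvoluted mass spectrum, I want product area over product plus substrate plus hydrolyzed fragment, with adducts included under their parents. The plateau sets my stopping time.

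Finally, I'll overlay the product and native NMR spectra before interpreting contacts. Unassigned junction residues cannot reassure me either way.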